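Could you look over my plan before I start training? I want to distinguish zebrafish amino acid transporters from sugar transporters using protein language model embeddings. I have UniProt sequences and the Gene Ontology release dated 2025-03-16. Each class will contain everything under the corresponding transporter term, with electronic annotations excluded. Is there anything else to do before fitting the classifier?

Your labels arise in two stages: curators assign proteins to terms, and is_a links carry them into broader classes. Evidence codes cover only the first stage. Your release wrongly puts glutamate-gated ion channels (GO:0004970) beneath amino acid transporters (GO:0015171), so correctly annotated receptors that conduct inorganic ions become false positives.

Before collecting either class, read each contributing term's definition and ask whether the substrate itself crosses the membrane. Remove misplaced terms and their descendants, including GO:0004970. Then match direct annotations to the remaining terms, and confirm that the receptors disappear while known carriers stay.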